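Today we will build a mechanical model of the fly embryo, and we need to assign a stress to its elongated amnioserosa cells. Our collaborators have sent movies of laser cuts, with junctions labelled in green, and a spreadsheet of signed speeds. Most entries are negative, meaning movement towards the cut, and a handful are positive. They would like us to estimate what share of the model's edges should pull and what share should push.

Counting the positive entries would give your model a class of pulling edges that the embryo may not have, and averaging everything would understate compression. Why? Picture this tissue from the side. Its cells are so flat and overlapping that a nucleus often sits under a junction, invisible in your green channel. The laser can strike both, and such strikes tend to go with outward movement, which looks just like tension.

So mark those entries as unexplained and possibly artefactual, and ask for new cuts with red histone alongside the green junctions. Your collaborators should take a stack down through the nuclei, aim where none lies below, and look again after firing. They should also aim over some nuclei on purpose, because our evidence is only a correlation in one tissue. Have someone who hasn't seen the movement score nuclear damage, then tabulate damage against direction.

Fit the model to cuts that spared nuclei, and consider pulling edges only if some of those still open. Even then, treat inward speeds cautiously, since neighbours may be pushing into whole cells that have lost their support.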